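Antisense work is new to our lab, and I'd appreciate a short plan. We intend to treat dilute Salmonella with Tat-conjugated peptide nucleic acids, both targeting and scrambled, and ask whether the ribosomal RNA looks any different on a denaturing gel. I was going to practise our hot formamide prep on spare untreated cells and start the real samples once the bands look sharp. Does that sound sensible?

That practice run would falsely reassure you. Hot formamide performs well on untreated Salmonella, yet gives shifted 23S and 16S bands after treatment with either kind of Tat conjugate at 10 μM. Lysozyme followed by RLT buffer avoids the shift, so start there. Stabilize and pellet the cells, incubate for 5 minutes in TE, pH 8.0, with 0.5 mg/ml lysozyme, then add 3.5 volumes of RLT and ethanol to 60%. Purify on miRNeasy columns, and assess the prep by running RNA from each conjugate treatment beside your water and free Tat controls.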